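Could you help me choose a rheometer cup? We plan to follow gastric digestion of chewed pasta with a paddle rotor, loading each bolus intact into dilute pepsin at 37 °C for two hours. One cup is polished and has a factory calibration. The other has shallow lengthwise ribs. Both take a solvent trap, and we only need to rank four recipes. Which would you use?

Evaporation is the usual concern in a long, warm run, but your solvent trap covers it.

I'd look at how a single wad is going to become a suspension. Where walls offer no obstruction, a wad can simply accompany the rotor, probably because it meets nothing that would tear it. Your ranking could then partly reflect which pasta stayed clumped.

Chewed cereal gets dragged around like this in a smooth Rapid Visco Analyser cup. The remedy there is to retain the standard paddle and add three vertical baffles, 1 mm thick, leaving about 1 mm of clearance. For your rheometer I can only suspect the same problem, but I'd choose the ribbed cup and aim for a similar gap. Pilot your stickiest recipe, checking for jams and for pasta riding on the rotor. Rank by the final baseline, and save any brief spikes as a qualitative sign of how long fragments persist.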